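Dear student,

Seeing nearly every main ion in a metabolite mass spectrum, you might think the software had lost nothing. Yet on some instruments its default intensity filter discards the faint companion ions needed to work out each compound's mass.

Likewise, people who time molecular motors by watching attached beads often keep only those tracing clear circles. Many real rotors trace blobs, and omitting them can lower the estimated speed. Both rules mistake an inconspicuous case for an absent one. Now to your plan.

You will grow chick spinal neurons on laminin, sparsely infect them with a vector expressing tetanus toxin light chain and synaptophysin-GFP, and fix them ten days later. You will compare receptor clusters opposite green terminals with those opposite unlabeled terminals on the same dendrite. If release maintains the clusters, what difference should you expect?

You too are sorting by visibility, which misfiles weak cases. Your faint ions and blobs are terminals expressing very little construct. Because the toxin is an enzyme, a trace can cleave the release protein VAMP2. Worse, your overlooked cases become controls, so I suspect you will underestimate the difference. If half the controls are silent, expect half the true effect.

In sparsely infected cultures, many terminals without detectable GFP can lack intact VAMP2, and no cutoff separates them from active ones. Check this in chick by staining for uncleaved VAMP2, with toxin-free cultures as a baseline, and confirm silencing by FM dye loading, since chick VAMP1 resists the toxin and might sustain release. For the experiment itself, give sister cultures a reporter-only virus on the same day, equally sparsely, and compare synapses at green terminals in both groups.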